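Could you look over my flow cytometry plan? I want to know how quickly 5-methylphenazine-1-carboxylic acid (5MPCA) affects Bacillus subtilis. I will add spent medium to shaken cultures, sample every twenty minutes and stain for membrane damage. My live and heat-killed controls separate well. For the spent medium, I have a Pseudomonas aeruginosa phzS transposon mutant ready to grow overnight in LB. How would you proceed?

Blocking phzS is the natural choice, but the supernatant can lack 5MPCA, so your stain could report damage from unrelated secretions. Instead, express phzA-G, phzM and phzS frameshifted at nucleotide 998 constitutively from a plasmid in E. coli K-12. Shake overnight in LB at 30 °C, keeping selection if your Bacillus tolerates it, then spin and filter. Experience varies between labs, so confirm 5MPCA by LC-MS at m/z 239.0815. Just before dosing, add 5 mM dithiothreitol to boost activity. Run identically treated empty-vector filtrate and dithiothreitol alone through the cytometer too.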